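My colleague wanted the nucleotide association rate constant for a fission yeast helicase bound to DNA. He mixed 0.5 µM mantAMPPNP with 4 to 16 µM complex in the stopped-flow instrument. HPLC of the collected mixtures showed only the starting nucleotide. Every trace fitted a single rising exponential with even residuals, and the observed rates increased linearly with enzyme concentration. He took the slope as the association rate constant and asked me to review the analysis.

The nucleotide came out of the experiment intact, as expected for AMPPNP, and that makes his ordinary analysis appropriate.

Traces recorded with excess enzyme can mislead when a fluorescent triphosphate is cleaved and its diphosphate binds too weakly to stay on the protein. The released product dims, which can offset a small rise from a preceding conformational change. In that setting, one chooses a label whose diphosphate Kd is well below the enzyme concentration. Here no detectable diphosphate forms, so there is no product release to offset anything. Screening diphosphates or changing the label for that reason would add nothing to his measurement.

He should go ahead with kobs = kon[E] + koff, using concentrations after mixing. Enzyme is at least eightfold above nucleotide, which is adequate for a pseudo-first-order treatment, and the residuals give no reason to add another exponential. The slope provides the association rate constant. If he also wants koff, a chase with unlabeled nucleotide will usually be more precise than the intercept.

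I would approve the result as the value for mantAMPPNP under these conditions.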